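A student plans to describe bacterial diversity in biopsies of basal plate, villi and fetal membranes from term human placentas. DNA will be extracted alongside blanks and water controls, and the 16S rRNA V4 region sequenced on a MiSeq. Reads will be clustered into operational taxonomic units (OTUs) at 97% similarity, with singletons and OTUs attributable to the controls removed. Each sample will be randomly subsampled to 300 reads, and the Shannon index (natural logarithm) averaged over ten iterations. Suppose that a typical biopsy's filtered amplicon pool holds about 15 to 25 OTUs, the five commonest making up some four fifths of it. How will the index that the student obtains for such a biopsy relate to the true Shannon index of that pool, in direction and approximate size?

Let's start with what differs between the pool and our subsample. The pool has fixed proportions, while 300 reads give us noisy estimates of them and sometimes miss a rare OTU. Because the Shannon index is concave, those upward and downward errors do not cancel, and on average we lose a little diversity. Averaging ten iterations reduces the scatter but leaves this bias, since every iteration has the same depth.

So could 300 reads be too shallow? To first order, the shortfall is (S − 1)/(2N), where S is the number of OTUs and N the number of reads. With 15 to 25 OTUs, we get 14/600 to 24/600, or roughly 0.02 to 0.04. That approximation weakens when many OTUs expect less than one read, so we should check the tail. The rarest fifth supplies about 60 reads across 10 to 20 OTUs, or three to six each on average. An uneven tail will lose a few members, but those contribute very little to the index. For a serious underestimate, we would need much of the pool spread over hundreds of rare OTUs, which we do not have.

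We might also worry that placental biopsies contain so little bacterial DNA that reagent contaminants survive the filtering. That matters for any claim about bacteria living in the placenta. Here, though, we are comparing the subsample with its own filtered pool, so contamination and PCR bias are shared by both sides.

We should therefore expect a slight underestimate, by roughly 0.02 to 0.04 natural-log units. These abundances imply a true index of around 2, so that is about 1 to 2%. The ten-iteration mean will also scatter by roughly 0.02, more if the library barely exceeds 300 reads, so an individual biopsy could land just above the truth. The student's index will be a good approximation to the pool's.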